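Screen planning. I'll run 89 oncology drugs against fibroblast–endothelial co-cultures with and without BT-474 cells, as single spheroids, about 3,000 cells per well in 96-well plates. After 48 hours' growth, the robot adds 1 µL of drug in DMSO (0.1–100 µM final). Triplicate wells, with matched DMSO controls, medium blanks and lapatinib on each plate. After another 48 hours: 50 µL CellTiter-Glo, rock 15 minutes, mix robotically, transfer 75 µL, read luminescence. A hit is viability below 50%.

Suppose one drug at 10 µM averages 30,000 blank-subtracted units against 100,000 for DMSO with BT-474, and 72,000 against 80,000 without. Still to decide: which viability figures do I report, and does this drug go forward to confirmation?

Each culture needs its own DMSO control as the denominator, which gives 30,000/100,000 with BT-474 and 72,000/80,000 without. The matched controls account for the solvent, roughly 1% if your wells hold 100 µL, and for the different baselines.

Could uneven spheroids or robotic handling produce that drop? Seeding, lysis and transfer might plausibly vary by roughly 10–20% per well. Here, the triplicate mean would have to be 70% low, and even crossing back over your threshold would require it to rise from 30,000 to 50,000. That would take a gross failure, such as lost spheroids or a blocked tip, which should show in the individual wells or neighbouring concentrations. Ordinary scatter could explain the 10% drop without BT-474, but is very unlikely to explain the larger one.

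The compound could also inhibit luciferase, but the same concentration leaves 90% of the signal in the stromal culture, so interference is far too small to account for this result.

The remaining limit is that ATP is summed across all the cells. You can't subtract one culture from the other to obtain a cancer-cell viability, because stromal numbers and behaviour may differ when BT-474 is present. The fall could include stromal loss, growth arrest or less ATP per cell. That affects the mechanism you can claim, but it doesn't affect your hit criterion.

Report 30% viability with BT-474 and 90% without, at 10 µM for 48 hours, as ATP signal relative to matched DMSO. Provided lapatinib and the DMSO wells behaved normally on those plates, send the drug forward: it clearly meets your threshold and preferentially affects the BT-474-containing spheroids. Confirm with fresh compound and a full concentration series in both cultures, adding imaging with a cancer-cell label and a death marker to establish which cells respond and whether they die.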